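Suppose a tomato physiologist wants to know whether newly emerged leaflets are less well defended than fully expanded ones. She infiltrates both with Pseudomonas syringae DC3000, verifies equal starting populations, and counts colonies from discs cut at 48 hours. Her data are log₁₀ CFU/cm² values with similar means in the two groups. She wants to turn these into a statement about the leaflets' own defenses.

Start with a simple model of the final log count:

L = L₀ + G − (1 − s)R.

Here L₀ is the starting log count, G is unrestricted growth, R is the growth that defenses could prevent, and s is the fraction of that defense the bacterium disables. If L₀, G and s are equal across ages, subtraction gives:

D = L(young) − L(mature) = (1 − s)[R(mature) − R(young)].

Thus D approaches zero either when resistance is equal or when suppression is nearly complete. Her counts cannot separate these cases. DC3000 makes coronatine, which dampens salicylic acid defenses even after entry and probably raises s.

To separate them, lower s. Infiltrate an existing coronatine-deficient mutant and its parent at the same dose, taking both ages from the same plants. Estimate D with a confidence interval for each, treating the mutant as primary, and test the age × strain interaction. A positive mutant D with a wild-type D near zero indicates hidden resistance in mature leaflets.

Evidence for this masking comes from Arabidopsis and varies among laboratories, so let the paired comparison establish whether it occurs in tomato.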